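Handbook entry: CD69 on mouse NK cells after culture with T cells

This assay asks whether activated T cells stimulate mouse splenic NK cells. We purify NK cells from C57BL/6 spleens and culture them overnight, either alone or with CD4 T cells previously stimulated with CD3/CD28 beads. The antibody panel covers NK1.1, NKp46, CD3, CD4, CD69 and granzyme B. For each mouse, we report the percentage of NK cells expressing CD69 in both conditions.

Dye the NK cells before mixing, and identify them by that dye. Human NK cells can pick up CD3 from activated T cells and become CD4-dim. A CD3-negative, CD4-negative gate then discards real NK cells, probably those stimulated by contact. The evidence comes from a few human donors, so use step 7 to check what happens in mice.

1. Check NK purity, because contaminating T cells will be labelled too.
2. Incubate the NK cells with 5 µM CFSE for 10–15 minutes at room temperature. Quench and wash thoroughly so that free dye cannot reach the T cells. Leave the FITC channel for CFSE, and lower the dose if viability or spillover is troublesome.
3. Divide this batch between NK-only and mixed wells so that both start alike. Add unlabelled NK wells to reveal dye effects, and unlabelled T-only wells to show background.
4. Harvest with EDTA and pipetting to break up conjugates, then apply a viability stain and the panel.
5. Gate live singlets, then CFSE-positive cells, placing the boundary between labelled and unlabelled populations. Use this denominator everywhere. Confirm NK1.1 or NKp46, but keep CD3-positive and CD4-dim events. This step matters most, because excluding them brings the loss back.
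6. Inspect the labelled CD3-positive events. NK cells should have single-cell scatter and far less CD4 than T cells, whereas full brightness with a wide pulse suggests conjugates. T-only wells should leave the gate nearly empty.
7. For each mouse, report the fraction f of labelled NK cells that the conventional gate would exclude. That gate's error is f × [P(retained) − P(excluded)], where P is the percentage expressing CD69.

Granzyme B can fall moderately in co-culture without any gating fault. If you lengthen the culture, confirm that division has not diluted CFSE into the unlabelled range.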